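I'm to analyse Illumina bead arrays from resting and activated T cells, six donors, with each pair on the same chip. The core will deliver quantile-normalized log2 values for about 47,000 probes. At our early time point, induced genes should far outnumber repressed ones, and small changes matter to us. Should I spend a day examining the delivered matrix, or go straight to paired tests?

The response is lopsided, yet the processing gives every sample the same distribution. When many values really climb, others have to be moved down to preserve that distribution, and the displacement probably differs along the signal range.

Here steady transcripts could appear slightly repressed in every activated sample, and a paired test rewards such consistency. I might report a shutdown program that doesn't exist. On Affymetrix arrays, skew left after RMA can account for most of a long list of small changes. For bead arrays I only suspect it, so I'll spend the day finding out.

I'll plot the difference in group means, M, against average intensity, A, and plot each array against a reference of probe means trimmed by 25% at each end. Flat clouds mean I can test. If they tilt or arch, I'll select one invariant set across all twelve arrays, dropping the probes with the most variable ranks over four rounds and re-ranking between rounds, to leave 5,000. Each array gets a lowess fit to those probes alone, span 0.25, subtracted from every probe. The plots should then flatten, which I'll confirm before running the paired tests.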